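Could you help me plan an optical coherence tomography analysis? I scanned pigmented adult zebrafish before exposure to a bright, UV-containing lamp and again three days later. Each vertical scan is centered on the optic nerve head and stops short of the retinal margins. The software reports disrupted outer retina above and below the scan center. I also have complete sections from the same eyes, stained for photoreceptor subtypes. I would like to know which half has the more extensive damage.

Your scans need a new origin. The zebrafish nerve head lies in the ventral half, so the software counts some ventral retina as dorsal. The narrow band of rod damage can fall largely in that stretch, which could reverse your answer.

1. On the section matching each scan, trace the whole arc from the ventral to the dorsal margin. Call its length L and mark L/2.
2. Transfer that midpoint to the scan, using the nerve for alignment and allowing for tissue shrinkage.
3. Find each subtype's ventral and dorsal lesion borders, a and b, along the section trace, since damage may run beyond the scan. For rods, use a fixed threshold, such as at least 50% less rhodopsin signal than at matching positions in unlesioned retina.
4. Calculate ventral extent as max(0, min(b, L/2) − a) and dorsal extent as max(0, b − max(a, L/2)). Compare these within each fish as percentages of L/2.

Finally, move the midpoint both ways by your tracing and alignment error. If the larger side changes, report the direction as unresolved.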